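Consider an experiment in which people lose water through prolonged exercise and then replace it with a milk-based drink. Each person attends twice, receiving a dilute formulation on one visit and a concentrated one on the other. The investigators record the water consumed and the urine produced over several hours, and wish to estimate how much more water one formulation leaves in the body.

Weigh the stool passed after each drink, because conservation of water requires it. Intake I either stays or leaves as urine U, evaporation E, or stool of mass S and water fraction f. Hence retention is R = I − U − E − fS.

With intake and evaporation matched, concentrated minus dilute gives ΔR = −ΔU − Δ(fS).

Using urine alone assumes Δ(fS) = 0. Yet after exercise, concentrated drinks can leave carbohydrate unabsorbed and increase stool water, even without known lactose intolerance. Evaluate that term by drying samples or trying f = 0.75–0.90. If it exceeds the urine saving, the ranking reverses.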